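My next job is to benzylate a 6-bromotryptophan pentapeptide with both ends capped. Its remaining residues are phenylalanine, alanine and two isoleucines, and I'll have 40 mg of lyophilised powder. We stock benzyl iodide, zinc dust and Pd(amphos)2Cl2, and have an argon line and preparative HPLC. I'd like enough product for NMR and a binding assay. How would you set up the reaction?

People usually worry about reactive groups interfering with the organozinc, but you have no free termini or acidic or sulfur-bearing side chains.

The harder matter is getting a water-shy, self-associating substrate into solution. Whatever remains solid is poorly available to a catalyst, and that probably gives side reactions the advantage. Your pentapeptide could behave this way in neat DMF, the customary solvent, leaving you with unreacted bromide and debrominated peptide in place of your assay sample.

Use anhydrous 3:2 DMF/DMSO. DMSO dissolves such peptides without stopping the coupling, yet works best as the smaller part of the mixture. The evidence for that ratio is slim, so check dissolution at your working concentration and pilot a little, with 3:1 for comparison if you can.

Degas the peptide solution for 30 minutes. Put 4.4 equivalents of acid-washed, thoroughly dried zinc and 10 mol% catalyst under argon, then add solvent, about six equivalents of iodide and finally the peptide. Purge, seal and stir vigorously at 40 °C for 24–48 hours. Before scaling up, look for 80–90% product and under 10% debromination by LC-MS.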